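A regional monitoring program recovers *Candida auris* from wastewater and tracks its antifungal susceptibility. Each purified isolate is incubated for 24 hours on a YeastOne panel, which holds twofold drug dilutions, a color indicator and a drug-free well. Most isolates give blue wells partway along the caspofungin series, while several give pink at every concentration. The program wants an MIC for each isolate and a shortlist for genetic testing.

Dye conversion depends roughly on cell number multiplied by metabolic activity per cell, accumulated over time. Once enough dye is converted, a well looks pink. A caspofungin-inhibited but active wild type can therefore match a growing mutant in color.

To separate them, estimate growth directly from the well bottoms. For entirely pink rows, the MIC is the lowest concentration where growth divided by control growth falls to about 0.5 or below.

Color remains more dependable for micafungin and anidulafungin, so shortlist isolates exceeding 0.25 mg/L in either for *FKS1* sequencing. Evidence is limited, so check both rules against sequenced isolates.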